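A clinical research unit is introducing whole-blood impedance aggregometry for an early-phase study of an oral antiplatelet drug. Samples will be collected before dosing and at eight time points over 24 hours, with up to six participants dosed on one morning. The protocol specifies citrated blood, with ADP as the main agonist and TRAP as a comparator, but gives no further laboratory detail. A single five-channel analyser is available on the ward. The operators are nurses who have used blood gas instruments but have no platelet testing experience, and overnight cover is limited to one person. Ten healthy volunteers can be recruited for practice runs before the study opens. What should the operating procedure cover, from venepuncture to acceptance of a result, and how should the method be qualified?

Standardise timing above all. Specify a 21G draw, discard tube, full 3.2% citrate tubes, gentle inversion and testing after 30 to 60 minutes at room temperature. Log draw and run times and enforce the minimum wait, since fresher blood can read low with both agonists under these conditions, mimicking drug effect.

Assuming a Multiplate, incubate 300 µL blood with 300 µL warm saline containing 3 mM CaCl₂ for three minutes, add ADP (6.5 µM final) or TRAP (32 µM), and record for six. Require daily electronic checks, visible stirring and unflagged, agreeing electrode curves. Repeat technical failures immediately, but never reject merely low responses.

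Use the ten volunteers to establish baseline ranges, duplicate precision (aim for a CV under 15%), sample stability and each nurse's competence. Spike blood with cangrelor to demonstrate inhibition.

Stagger dosing by 20 minutes, use single-use agonist aliquots from one lot, and rehearse the overnight schedule, adding cover if draws and runs collide.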